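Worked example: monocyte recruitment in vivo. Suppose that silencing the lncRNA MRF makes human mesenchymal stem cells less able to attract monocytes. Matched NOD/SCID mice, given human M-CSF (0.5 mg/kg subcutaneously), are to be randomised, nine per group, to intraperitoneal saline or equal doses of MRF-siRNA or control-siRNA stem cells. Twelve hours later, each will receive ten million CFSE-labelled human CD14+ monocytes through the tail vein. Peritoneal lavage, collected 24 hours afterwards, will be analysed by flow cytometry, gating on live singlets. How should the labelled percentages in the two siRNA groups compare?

Your labelled monocytes have to leave the circulation and enter the peritoneum, so their abundance in the lavage should reflect the attraction provided by the stem cells. The experiment ends 36 hours after those cells go in, which is within the usual duration of siRNA silencing, and monocytes divide too little to lose their CFSE through dilution.

One concern is that mice could receive or retain different numbers of monocytes. Tail vein injections vary, and many cells will lodge in the lungs, liver and spleen. To produce a false group difference, though, those losses would have to track the siRNA treatment. Your mice are matched and randomised, with the same monocyte dose and M-CSF treatment, and there is little reason for a knockdown in intraperitoneal cells to alter systemic clearance substantially. I would expect scatter between animals rather than a consistent bias.

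The other concern is the denominator. Live singlets include mouse leukocytes and any recovered stem cells, and silencing MRF might reduce recruitment of mouse monocytes as well as human ones. That could shrink the difference in percentages. To erase a halving of labelled cells, however, the total lavage population would also have to halve. Both groups retain resident macrophages and receive the same injection of foreign cells, so much of that population should be shared. Some compression is plausible, but cancellation or reversal is unlikely. Counting beads and the recovered lavage volume would let you express the effect in absolute numbers too.

You should therefore see a lower percentage of CFSE-positive cells in the MRF-siRNA group than in the control-siRNA group. Saline should give the lowest value, with the knockdown group probably between the two because silencing is incomplete and other attractants remain. All the percentages may be small, but that difference would reasonably be read as reduced monocyte recruitment.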